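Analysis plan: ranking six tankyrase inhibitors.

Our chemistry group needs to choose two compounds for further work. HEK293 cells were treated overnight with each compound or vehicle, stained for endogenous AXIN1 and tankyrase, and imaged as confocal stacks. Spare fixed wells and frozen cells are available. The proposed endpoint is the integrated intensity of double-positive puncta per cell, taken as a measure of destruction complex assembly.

The host line expresses adenoviral E1B-55k, which can sequester native AXIN1, tankyrase, APC and DVL2 in a perinuclear aggregate, typically single and 1–4 µm wide. Tankyrase inhibition brightens this body, so the proposed endpoint could rank compounds by aggregate loading.

1. Because reports differ between laboratories, we will first co-stain spare wells for E1B-55k and measure aggregate frequency. Location alone will not classify an object.
2. We will threshold E1B-55k against negative cells, segment it in three dimensions, fill enclosed holes, and add a margin reflecting resolution and registration error. We will inspect overlays, as this rule lacks benchmarking.
3. For at least 100 cells per condition, we will report E1B-associated objects, other foci and diffuse signal separately, thresholding foci after excluding aggregates.
4. We will also stain γ-tubulin, since inhibitor-treated bodies can overlap centrosomes and their relationship to E1B-55k is unresolved.
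5. We will retest with two E1B-55k siRNAs and a control, immunoblotting at about 72 hours and masking residual rods.
6. Compounds will advance only after confirmation in an E1B-55k-free line, because masking cannot release trapped protein.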